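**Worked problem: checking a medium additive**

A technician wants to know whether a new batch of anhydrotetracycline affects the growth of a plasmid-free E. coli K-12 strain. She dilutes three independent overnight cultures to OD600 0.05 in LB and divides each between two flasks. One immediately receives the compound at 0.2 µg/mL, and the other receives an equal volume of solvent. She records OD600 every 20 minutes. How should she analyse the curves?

Adding anhydrotetracycline at inoculation calls for care when E. coli carries a tet-inducible vector. Such cells may slow down even without an insert, which can obscure the effect of a cloned protein. In that setting, one postpones induction until about OD600 0.5 and confirms that the empty vector grows normally.

The technician's strain has no plasmid. No vector-dependent slowing is possible, and her question concerns the additive itself. Exposure from the start is therefore appropriate, and it lets her use the whole exponential phase.

She should plot ln(OD600) against time for each flask, using blank-corrected readings within the instrument's linear range. The slope of the straight portion is the specific growth rate, µ, and the doubling time is ln(2)/µ. She then subtracts the solvent flask's rate from that of its treated partner and reports the mean of the three differences with a confidence interval.

A narrow interval around zero means that the batch has little effect on this strain at this dose. An interval wholly below zero means that it slows growth.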